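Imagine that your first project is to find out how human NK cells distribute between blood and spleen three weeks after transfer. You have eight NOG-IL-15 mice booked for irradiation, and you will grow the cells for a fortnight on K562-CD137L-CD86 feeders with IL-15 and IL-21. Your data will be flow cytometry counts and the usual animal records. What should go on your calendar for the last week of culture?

Put down a wash, followed by two to four days with no cytokines. Your instinct will be to keep stimulating those cells until the last minute. Do that, and your irradiated mice lose weight a day or two after injection. Usually they bounce back, but with some donors the drop is drastic. Resting the cells prevents it, and they still persist and still attack tumors with antibody. You'll weigh the mice before transfer and daily for at least three days. So circle day eleven, and write, "Wash cells and stop cytokines."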